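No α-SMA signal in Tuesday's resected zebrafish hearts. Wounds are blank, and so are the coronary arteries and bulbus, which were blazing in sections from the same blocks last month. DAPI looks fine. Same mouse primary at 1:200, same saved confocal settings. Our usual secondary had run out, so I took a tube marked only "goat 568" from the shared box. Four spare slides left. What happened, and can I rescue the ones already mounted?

The secondary almost certainly doesn't recognise mouse IgG, and your slides should be recoverable. "Goat 568" could easily be goat anti-rabbit, or even an anti-goat antibody. Blank arteries and bulbus confirm that the staining failed.

Get a clearly labelled anti-mouse IgG (H+L) 568 and try one mounted slide first, since the primary should still be bound.

- Peel off any sealant and soak in PBS until the coverslip slides off unaided. Hardset mountant may need overnight, and prying tears the tissue.
- Wash three times for five minutes, then block for 30 minutes.
- Apply the secondary at 1:500 for one to two hours at room temperature in the dark.
- Wash, remount with DAPI and image with your saved settings.

If the bulbus lights up, do the rest. If it stays blank or weak, reapply the primary at 1:200 overnight at 4°C and repeat the secondary, in case the primary was omitted or lost. Should that fail, check the 568 channel with one of last month's slides, then use one spare to test a fresh primary aliquot.

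Rescued slides may be dimmer, so compare intensities only among slides rescued together. Keep the remaining spares until you have a working stain.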